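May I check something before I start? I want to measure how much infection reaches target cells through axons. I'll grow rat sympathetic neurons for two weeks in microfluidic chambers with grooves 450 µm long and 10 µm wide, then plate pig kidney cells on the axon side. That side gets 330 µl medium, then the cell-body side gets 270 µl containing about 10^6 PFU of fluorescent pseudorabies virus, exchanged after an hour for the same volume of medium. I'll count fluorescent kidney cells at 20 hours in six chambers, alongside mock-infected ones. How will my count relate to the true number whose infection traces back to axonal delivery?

My first reading is that your count should be close to the true number, because axons are the intended link between the inoculated neurons and the kidney cells.

What could undo that is free virus passing through the grooves, which are easily wide enough for a virion. But the axon side has 60 µl more medium, so flow runs towards the cell bodies. You fill that side first and preserve the difference at the medium exchange. Grooves this small, typically only a few micrometres high, pass very little liquid, so the pressure difference should last overnight. A virion diffuses at roughly a few square micrometres per second and would need on the order of ten hours to cover 450 µm even in still liquid. Against a flow of even a micrometre per second, it has essentially no chance in a properly sealed chamber.

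I also wonder about spread between kidney cells, since 20 hours allows some. Those infections still trace back to axonal delivery, though, so they belong in the number you asked about. They just mean that each fluorescent cell is not a separate transfer from an axon. The most recently infected cells will not yet be bright, making the count lag somewhat, and the mock chambers will set your background threshold.

So the straightforward reading holds. Your count should be a good measure of established infection originating through axons, including its onward spread, with no meaningful inflation from leaked inoculum.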